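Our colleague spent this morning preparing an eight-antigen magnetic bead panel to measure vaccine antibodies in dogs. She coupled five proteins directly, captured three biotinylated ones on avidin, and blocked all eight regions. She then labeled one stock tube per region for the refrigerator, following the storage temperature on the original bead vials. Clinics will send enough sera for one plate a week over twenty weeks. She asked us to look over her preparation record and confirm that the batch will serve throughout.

The storage should change today: divide the batch into single-run portions and freeze them at −80°C. The temperature on the vials applies to bare beads. Once protein is attached, its stability sets the shelf life. Over weeks at 4°C, some antigens gain signal while others lose it, so no single plate factor can restore the readings. Her three avidin-captured proteins are the greatest concern. Both kinds of bead generally tolerate being frozen and thawed once.

She should proceed as follows.

1. Suspend each blocked region in PBS, pH 7.4, containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Glycerol is unnecessary.
2. Count the beads. Allow 500 per region per well, with the aim of reading at least 30. A full plate with 25% excess takes 96 × 500 × 1.25 = 60,000. Twenty runs and four spares mean 24 such tubes per region, plus two for the initial check.
3. Leave one tube per region at 4°C and freeze the others immediately in a lightproof box.
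4. After 24 hours, test a thawed set against the refrigerated set on triplicate dilutions of dog serum positive for all eight antigens. The curves should overlap. The coefficient of variation between conditions, 100 × SD / mean, should generally be under 10% and resemble that of replicates. Any antigen that fails should be coupled fresh in small batches.
5. Each week, thaw one tube per region, resuspend and pool. Discard leftovers, since repeated freezing is untested.
6. Include freshly thawed control serum on every plate. Plot each antigen at a dilution in its linear range and investigate movement in either direction. Run any replacement batch alongside this one before switching.

Twenty weeks fits the working limit of six months frozen and far exceeds the one month allowed refrigerated. Those limits reflect one laboratory's experience, and direct evidence covers only brief freezing of viral antigens, so her own checks matter.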